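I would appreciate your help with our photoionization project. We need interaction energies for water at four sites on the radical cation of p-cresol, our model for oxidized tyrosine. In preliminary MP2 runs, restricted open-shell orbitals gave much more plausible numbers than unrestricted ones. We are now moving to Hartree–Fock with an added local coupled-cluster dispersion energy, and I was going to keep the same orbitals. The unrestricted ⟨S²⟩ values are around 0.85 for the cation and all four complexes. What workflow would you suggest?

Go back to unrestricted Hartree–Fock (UHF) for the reference energy. Your new approach is HFLD, and MP2 is a misleading guide to it. For hydrated aromatic radical cations, MP2 favors restricted open-shell orbitals, while HFLD is typically a few tenths of a kcal/mol better with UHF. Only the dispersion calculation has to be restricted.

First, subtract the UHF energies of the cation and water, each computed with ghost functions on its partner, from that of the complex. Next, generate quasi-restricted orbitals from the UHF solution and add the dispersion they give, keeping their reference energy out of the sum. Since you are comparing sites, use TightPNO with TCutPNO = 10⁻⁸ and extrapolate from aug-cc-pVTZ and aug-cc-pVQZ.

Your ⟨S²⟩ is only about 0.1 above the ideal value. I would add restricted totals if the excess passed roughly 0.2, though that boundary is poorly established. Finally, verify one complex with DLPNO-CCSD(T), and switch to that method wherever a local energy decomposition reveals a large nondispersive term, as a hemibonded site might.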